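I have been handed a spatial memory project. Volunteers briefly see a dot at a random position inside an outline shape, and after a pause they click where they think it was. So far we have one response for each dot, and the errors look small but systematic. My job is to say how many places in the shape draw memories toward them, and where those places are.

The usual analysis fits four prototypes, one per quadrant, which imposes the count and can both miss and misplace attractors. Moving them to the corners would leave that count untested. I need the whole density. I will start about 500 random dots and pass each response to a new person, for about 20 rounds or until the distribution settles, so shared biases accumulate. Then I will smooth the endpoints with Gaussians about 0.025 of image size wide. I expect graded regions near edges and vertices, and will report any count with its viewing time and smoothing.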